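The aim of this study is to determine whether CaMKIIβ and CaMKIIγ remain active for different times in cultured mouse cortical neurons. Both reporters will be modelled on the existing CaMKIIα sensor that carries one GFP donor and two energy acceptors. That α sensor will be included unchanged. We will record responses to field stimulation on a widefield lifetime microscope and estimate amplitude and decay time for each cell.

Each new reporter must pass a size and integrity check before its curves are interpreted. CaMKII subunits extend their activity by phosphorylating their neighbours, and a good curve fit does not show that those neighbours are present. In cleared HEK293 lysate, the Green Camuiβ sensor gives a large fraction of species below full complex size, although its α equivalent assembles normally. It remains to be seen whether our reporters form such species in neurons or signal differently as a result. If they do, we could wrongly credit the difference to the isoform.

**Samples.** We will express each new reporter, and the matching isoform tagged only with GFP, in separate cortical cultures. Starting from conditions used for HEK293 cells, we will sonicate about 2 million cells in 250 µl Tris-buffered saline and centrifuge in a TLA110 rotor at 70,000 r.p.m. for 10 minutes.

**Measurements.** We will pass 20 µl of supernatant through a Superose 6 10/300 size-exclusion column at 0.4 ml/min, with excitation at 475 nm and emission at 507 nm. GFP-CaMKIIα will define the position of full complexes, and later peaks will count as smaller species. Supernatants and pellets will also be run on denaturing gels and probed for GFP.

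**Decisions.** We will apply these rules in order.

1. Fragments on the gel will require us to address cleavage and repeat.
2. Mainly pelleted protein, or late elution of both reporter and reference, will prompt a new extraction and sizing of untagged kinase, detected in fractions with a CaMKII antibody.
3. Late elution confined to a full-length reporter will lead us to try other linkers or tag positions and retest.
4. Intact, full-size pairs will advance to calibration with mutants lacking calmodulin binding or the phosphorylation site.

The unchanged two-acceptor α sensor assembles normally in HEK293 lysate and needs no further sizing, so its imaging will begin immediately.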